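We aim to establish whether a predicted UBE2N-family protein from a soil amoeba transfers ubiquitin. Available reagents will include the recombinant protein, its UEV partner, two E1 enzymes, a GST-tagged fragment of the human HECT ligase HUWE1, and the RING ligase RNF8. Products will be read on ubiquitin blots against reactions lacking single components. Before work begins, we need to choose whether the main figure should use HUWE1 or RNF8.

The essential step, with either ligase, is to compare the wild type with its catalytic cysteine-to-alanine mutant. Leaving out an E2 removes catalysis, binding surface and contaminants at once. Truncated HUWE1 can produce polyubiquitin with Leishmania E1 and a noncatalytic variant while the no-E2 lane remains clear. The evidence is narrow and the cause unsettled, so we treat this as a possibility for our proteins.

1. We will purify the mutant separately, verify folding and use it at the wild-type concentration. Every ligase assay will retain a no-E2 lane.

2. We will assess charging with 300 nM E1, 2.5 µM E2, 20 µM ubiquitin and 5 mM ATP for up to ten minutes at room temperature. Ligase and UEV will be excluded, since a partner can deplete the thioester band. A shifted E2 band lost on reduction establishes charging alone. If none appears, we will try the second E1.

3. Ligase reactions will contain 100 nM E1, 2.5 µM E2, 1 µM ligase, 100 µM ubiquitin and 5 mM ATP, and run for one hour at 30 °C. RNF8 takes priority because it can separate an active E2 from a variant where the HUWE1 fragment fails.

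4. Each ligase reaction will run with and without UEV. Human Ubc13 needs its partner to build K63-linked chains with RING ligases such as RNF4. Loss of a smear on adding the partner is an isolated, unexplained observation with a Leishmania E2, and we will not assume it here.

5. We will examine monoubiquitination and free chains, including di-ubiquitin. An absent smear may reflect a need for a primed substrate or another ligase.

6. If the mutant also smears, we will withhold the claim and first try fresh preparations, full-length ligase, or discharge of purified, charged E2 without E1.

We will build the main figure around RNF8, and conclude transfer only if the wild type charges and yields product while the mutant yields none.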